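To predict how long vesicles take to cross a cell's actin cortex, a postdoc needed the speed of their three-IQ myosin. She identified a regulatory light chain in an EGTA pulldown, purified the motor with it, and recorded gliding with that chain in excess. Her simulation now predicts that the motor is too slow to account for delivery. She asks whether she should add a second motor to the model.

The input speed needs checking first. A washed pulldown favors the tightest partner, so hers could have missed calmodulin even if it normally covers most of the neck in EGTA. Both vacant sites and excess regulatory chain could depress her value.

She should repeat the capture with 1 mM calcium and 1 mM EGTA side by side. Even without a calmodulin hit, she should titrate 0–10 µM calmodulin into EGTA gliding assays, varying regulatory chain independently. If calmodulin rescues best without extra regulatory chain, she should rerun the model using that plateau before invoking another motor.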